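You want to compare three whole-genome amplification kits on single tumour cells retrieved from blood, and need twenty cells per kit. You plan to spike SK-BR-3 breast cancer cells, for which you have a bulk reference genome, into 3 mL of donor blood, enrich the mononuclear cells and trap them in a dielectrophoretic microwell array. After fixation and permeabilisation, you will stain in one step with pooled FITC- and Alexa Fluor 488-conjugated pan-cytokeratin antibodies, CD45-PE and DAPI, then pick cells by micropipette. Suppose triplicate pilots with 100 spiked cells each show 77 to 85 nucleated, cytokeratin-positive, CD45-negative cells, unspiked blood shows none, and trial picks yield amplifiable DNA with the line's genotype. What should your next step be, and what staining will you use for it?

The pilots give 77 to 85 candidate cells from 100 spiked, and the comparison needs sixty. One similar run could supply that, although picking losses may call for a second. The question is whether those green cells are what they seem, and whether their preparation allows a fair comparison.

FITC and Alexa Fluor 488 emit in the same channel, so you cannot tell which antibody produced the signal. That would matter if they marked different things. Here both report cytokeratin, and their combined brightness is exactly what you want.

Other things can glow green, including autofluorescent leukocytes, cells binding antibody nonspecifically and debris. Requiring a nucleus and no CD45 should exclude most of them, and the unspiked blood shows that none passed those criteria in your pilot. Green spill into the PE channel could hide true tumour cells, but your recovery leaves little room for a serious loss. Most persuasively, the picked cells carry the line's genotype, which is evidence independent of the stain.

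Fixation and permeabilisation can damage DNA or limit access to it, and kits that need long templates may suffer most. Yet the trial picks amplify, and cells from patients would need the same treatment for intracellular cytokeratin staining. Tolerance of that treatment is part of what you are comparing. Switching to a live surface stain would answer a different question and discard the validation you already have. DAPI is likewise shared across all three groups and has not prevented amplification.

A leukocyte or free donor DNA could still accompany an occasional pick and distort allele measurements. Your bulk reference should help expose that in the resulting data, so it does not justify another pilot.

Go ahead with the sixty-cell comparison, using the same one-step stain of pooled FITC and Alexa Fluor 488 pan-cytokeratin antibodies, CD45-PE and DAPI. Allocate cells randomly among the kits within each run, so that picking order and batch favour none, and include a blank of picking fluid for each kit. I am confident that the staining is fit for this purpose, with the resulting ranking applying to cells fixed in this way.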